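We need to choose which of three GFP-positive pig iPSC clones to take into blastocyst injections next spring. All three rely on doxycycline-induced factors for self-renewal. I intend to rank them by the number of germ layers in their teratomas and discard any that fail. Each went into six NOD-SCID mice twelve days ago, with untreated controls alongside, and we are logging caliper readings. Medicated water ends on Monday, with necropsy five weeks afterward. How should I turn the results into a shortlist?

Cancel Monday's water change, or your shortlist may mostly reflect which grafts survive losing their transgene support. Such tumors can halve in width within a week of withdrawal, so a capable clone could score zero after five.

Continue doxycycline at 2 mg/mL until each tumor is close to 10 mm, subject to humane limits. Expect that to be around week seven. Then give that animal plain water, measure daily, and collect on day seven, or sooner if the width halves or falls to 5 mm. Keep the controls equally long.

Score histology together with βIII-tubulin, smooth muscle actin and SOX17 in GFP-positive cells. Record tumor formation separately from lineage score, since even a useful clone may take in only half its hosts. Mark remnants too small to assess as inconclusive. The schedule has only one line behind it, so watch each clone's curve.

Treat three positive layers as a preliminary screen. Cells can pass after transgene-supported growth and still contribute nothing detectable to a fetus, so begin with a small chimera pilot.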